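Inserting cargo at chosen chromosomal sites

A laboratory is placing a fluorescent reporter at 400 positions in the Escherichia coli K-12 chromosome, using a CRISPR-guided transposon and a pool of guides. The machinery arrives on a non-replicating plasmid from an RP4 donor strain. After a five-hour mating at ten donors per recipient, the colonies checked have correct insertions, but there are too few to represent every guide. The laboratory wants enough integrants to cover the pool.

Add the RP4 entry-exclusion gene trbK to the plasmid being delivered. Natural RP4 expresses this gene in each new host, which limits further mating. Ordinary suicide vectors lack it, so surplus donors engage the same recipient repeatedly and can kill it. This is called lethal zygosis. The damage comes from the transfer machinery, so better guides will not prevent it, and extra donors can make it worse.

1. Build a cassette of a few hundred bases containing trbK with a promoter and ribosome-binding site that work in the recipient. It must be on the transferred DNA, since a copy left in the donor gives recipients no protection.

2. Place it within the transposon, which is the established arrangement. It will then persist and may alter fitness or later RP4 matings. If the reporter strains must be free of such effects, compare this with a backbone copy, whose protection should be transient and remains unproven.

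3. Remove or methylate sites cut by the host's restriction enzymes, and avoid targets of any resident CRISPR system. A cell that destroys the plasmid makes no TrbK but is still exposed to donors.

4. Mate in triplicate with and without trbK at 1:1, 10:1 and any other ratio you intend to use. Keep recipient input and duration fixed, and include recipients alone.

5. Counterselect donors, then count total and edited recipients. Divide viable recipients by the donor-free count to obtain survival. A fall at high donor input that trbK reverses indicates lethal zygosis. If losses remain, use fewer donors or a shorter mating.

6. Choose the condition giving the most edited cells per mating, because the percentage edited conceals deaths.

7. Tune transposase expression, since protection alone may only stop yield from falling. Confirm improved coverage by counting distinct insertions.

The benefit depends on host and conditions, and editing gains above 10:1 need your own verification.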